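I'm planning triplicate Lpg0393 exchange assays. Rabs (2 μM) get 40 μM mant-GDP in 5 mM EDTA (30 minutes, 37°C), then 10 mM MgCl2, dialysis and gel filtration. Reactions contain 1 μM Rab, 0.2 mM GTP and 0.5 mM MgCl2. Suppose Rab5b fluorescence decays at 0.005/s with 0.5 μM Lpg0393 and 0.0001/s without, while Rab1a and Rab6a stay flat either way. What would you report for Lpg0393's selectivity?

Your signal reports the environment of the mant group, which is brighter on the Rab and dims when released and replaced by unlabelled GTP. The first question is whether the Rab5b decay could be anything else. Bleaching and spontaneous release also occur without Lpg0393, and together they amount to only 0.0001/s. Quenching by added protein would usually give an immediate step, and aggregation would tend to give noisy traces. A smooth exponential with a half-time of about 140 seconds is much more naturally read as nucleotide release.

The flat traces deserve more thought, because a Rab that never loaded would also stay flat with or without an exchange factor. However, a twenty-fold excess of mant-GDP in EDTA, followed by excess magnesium, is a suitable loading method for all three proteins. Dialysis and gel filtration remove free dye, so starting fluorescence well above buffer indicates bound nucleotide. Hiding a response as large as Rab5b's would require almost complete loading failure, which you would see as a missing starting signal, or almost no fluorescence change on release, which is unlikely for these Rabs. Flat baselines are themselves unsurprising, since Rabs release GDP very slowly in magnesium, and 0.5 mM leaves enough free after binding to 0.2 mM GTP. Adding excess EDTA at the end of each run would cheaply confirm that the signal can fall.

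Given comparable starting fluorescence, I would report that Lpg0393 is a nucleotide exchange factor selective for Rab5b among the three Rabs tested, with no detectable activity on Rab1a or Rab6a under these conditions. It accelerates mant-GDP release from Rab5b about 50-fold at 0.5 μM. That corresponds to an apparent catalytic efficiency of roughly 1 × 10⁴ M⁻¹ s⁻¹, assuming the rate is linear in Lpg0393 concentration. The result leaves open whether it also acts on close relatives such as Rab21 and Rab22.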